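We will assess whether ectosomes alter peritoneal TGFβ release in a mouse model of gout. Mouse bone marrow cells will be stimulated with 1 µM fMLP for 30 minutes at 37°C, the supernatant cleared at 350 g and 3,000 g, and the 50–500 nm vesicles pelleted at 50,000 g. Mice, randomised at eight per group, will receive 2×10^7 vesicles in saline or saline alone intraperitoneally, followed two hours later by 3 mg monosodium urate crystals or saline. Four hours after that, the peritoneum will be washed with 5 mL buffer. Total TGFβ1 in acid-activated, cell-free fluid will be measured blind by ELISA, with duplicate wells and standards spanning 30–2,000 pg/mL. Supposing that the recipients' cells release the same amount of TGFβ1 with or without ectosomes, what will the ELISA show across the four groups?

Sandwich ELISAs for TGFβ1 were developed for culture supernatants, serum and plasma. They rely on the cytokine being accessible after acid activation, on a tolerable sample matrix, and, when used to infer release, on little cytokine arriving from elsewhere. Cell-free lavage is a dilute protein solution that meets the first two conditions. The third needs examining, because marrow-derived vesicles can carry TGFβ1, would remain in cell-free fluid, and would give up their latent cytokine to acid.

The dose sets the size of that contribution. Reaching even the lowest standard, 30 pg/mL in 5 mL, requires 150 pg. For a 25 kDa dimer, this is roughly 3.6×10^9 molecules, or about 180 per injected vesicle, assuming complete recovery. That would be a very heavy average load for one cytokine in a largely neutrophil-derived preparation. At a rough allowance of one to ten molecules per vesicle, the entire dose would add only about 0.2–2 pg/mL. Six hours of uptake by macrophages and lymphatic drainage would reduce this further, while soluble cytokine from the marrow cells is mostly discarded with the supernatant at pelleting. Carried-over TGFβ1 is therefore unlikely to be visible.

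Another source is plasma, since crystals cause vascular leakage that brings latent TGFβ1 into the cavity. This can contribute to the difference between crystal and saline groups. It would separate the two crystal groups only if ectosomes substantially changed leakage, which is a possible biological effect but not one that the stated supposition gives reason to expect.

The ELISA should therefore show two matching pairs. Ectosomes followed by saline should read like saline followed by saline, at a low baseline. Ectosomes followed by crystals should read like saline followed by crystals, with both probably above baseline because of the inflammation. The injected vesicles should produce no appreciable increase of their own.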